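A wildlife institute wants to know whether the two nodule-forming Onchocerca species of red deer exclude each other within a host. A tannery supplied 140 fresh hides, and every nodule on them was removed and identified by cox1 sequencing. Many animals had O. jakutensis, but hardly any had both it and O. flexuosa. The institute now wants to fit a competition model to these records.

Follow a nodule into the dataset. It must stay on the hide during skinning, be noticed, and be identified. O. jakutensis nodules adhere to hides, whereas O. flexuosa nodules mostly remain in the carcass's back-muscle fascia.

Let m be the true proportion of mixed infections. In those deer, let a be the chance of detecting O. jakutensis, and s the chance of then also detecting O. flexuosa. It follows that

expected recorded proportion = m × a × s.

On hides, s is unknown and possibly near zero. Mixed infections can therefore look rare whatever m is. Sequencing improves identification but cannot recover nodules that never reached the tannery, and the evidence is too thin to supply a correction factor.

Postpone the model and raise s. Choose deer regardless of visible nodules and match hides to untrimmed carcasses. Search each inner hide, then the fascia from shoulder blades to sacrum and over the thighs. Identify worms by morphology and cox1, and tabulate species against surface to check the separation. Estimate co-occurrence only from deer examined on both surfaces.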